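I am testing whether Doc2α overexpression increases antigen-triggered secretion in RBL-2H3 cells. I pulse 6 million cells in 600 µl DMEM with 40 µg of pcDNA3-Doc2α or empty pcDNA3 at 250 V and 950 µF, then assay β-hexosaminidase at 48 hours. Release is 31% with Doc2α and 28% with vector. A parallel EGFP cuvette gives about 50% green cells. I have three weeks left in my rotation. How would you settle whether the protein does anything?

Repeat the experiment with 0.6 mg/ml G418 present between 24 and 48 hours after the pulse. At present, half your secreting cells lack the construct, which conceals about half of any effect. More replicates would leave that dilution in place. Your pcDNA3 backbone confers resistance, and a single day of drug can leave nearly nine in ten survivors expressing, without the wait for a stable line.

Keep your pulse settings, but prepare at least twice as many cuvettes, because you may lose around half the cells. Leave G418 out for the first day, then give it to Doc2α and vector dishes alike. At 48 hours, rinse off the dead cells, seed matching live counts and sensitize with IgE. Report supernatant activity as a fraction of supernatant plus lysate activity. Controls should still respond to antigen, with spontaneous release typically under 3%.

This shortcut has not been widely tested, so spend the first week comparing treated and untreated EGFP-neomycin transfectants by flow cytometry, titrating the drug if enrichment is weak. Run Munc13-4 as a known enhancer before accepting a negative answer.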